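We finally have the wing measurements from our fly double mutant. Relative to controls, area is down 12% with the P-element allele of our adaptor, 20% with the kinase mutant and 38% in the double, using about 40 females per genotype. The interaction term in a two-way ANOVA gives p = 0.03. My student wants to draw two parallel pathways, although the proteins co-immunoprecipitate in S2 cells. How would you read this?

I'd read this as modest enhancement that fits either one pathway or two, so I wouldn't draw parallel pathways yet. Independent effects predict a reduction of about 30% if they multiply (0.88 × 0.80), or 32% if they add, and you see 38%.

The main catch is that a stronger double mutant only argues against a single linear pathway when at least one allele abolishes that pathway's activity. P-element insertions are often hypomorphic, and two partial losses in one pathway commonly enhance each other. Given the co-IP, a shared pathway is my slight favourite, although association in S2 cells, especially with overexpression, doesn't establish that they work together in the wing.

I would proceed in this order:

1. Reanalyse log-transformed area, which tests the multiplicative expectation. Use one value per fly and account for vial, because crowding affects wing size and p = 0.03 is fragile if the flies came from only a few vials.
2. Establish allele strength. Put each over a deficiency, where a worse phenotype than the homozygote suggests residual function, and measure adaptor transcript or protein in wing discs. Precise excision should revert the P-element phenotype.
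3. Repeat with verified nulls, made by CRISPR if necessary, in a matched background with at least three density-controlled vials per genotype. If the double is no worse than the stronger single, that supports one pathway. If it is worse, at least one protein has a function independent of the other. If nulls are lethal, use wing clones.
4. Test order by expressing activated kinase in the adaptor mutant, or by measuring a known substrate's phosphorylation there. Rescue, together with reduced phosphorylation in the mutant, would put the adaptor upstream.

Meanwhile, count hairs in a fixed region of your existing wing images. Each cell makes one, so you can tell whether each mutant affects cell size or number. For now, your student can write that the mutations enhance each other and the proteins can associate.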